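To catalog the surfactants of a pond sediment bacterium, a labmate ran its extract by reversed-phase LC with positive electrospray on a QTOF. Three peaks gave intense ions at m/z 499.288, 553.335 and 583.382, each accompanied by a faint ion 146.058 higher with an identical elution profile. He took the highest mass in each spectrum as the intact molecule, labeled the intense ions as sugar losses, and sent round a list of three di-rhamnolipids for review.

His list may omit all three real products. Mono-rhamnolipids seem able to gain rhamnose during electrospray, so the highest mass need not be the parent. Faint, exactly coeluting partners favor three putative mono-rhamnolipids with source artifacts. Because real di-rhamnolipids also fragment, and support for addition is still slim, he should compare retention with standards of both classes, expecting the di form to run earlier. He should also inject pure mono-rhamnolipid at a comparable level and look for the heavier ion. Only independently supported di-rhamnolipids belong on the list.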